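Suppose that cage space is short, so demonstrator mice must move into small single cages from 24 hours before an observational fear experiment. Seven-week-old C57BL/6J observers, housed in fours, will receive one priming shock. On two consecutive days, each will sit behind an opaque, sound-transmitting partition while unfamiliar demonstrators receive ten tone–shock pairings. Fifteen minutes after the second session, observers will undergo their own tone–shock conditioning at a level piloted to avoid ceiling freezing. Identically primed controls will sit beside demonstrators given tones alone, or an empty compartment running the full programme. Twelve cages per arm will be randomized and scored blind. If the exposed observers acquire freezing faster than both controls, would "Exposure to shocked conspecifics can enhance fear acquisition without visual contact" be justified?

Your sentence needs the shocked animals to be the cause of the difference, the difference to be in acquisition, and vision to be excluded. The opaque partition provides the last. Sound and odour may both cross, but you don't claim a particular channel.

The housing compromise is the obvious place to look for another cause. A day alone in a small cage could stress demonstrators and alter their calls or scent. However, the tone-only demonstrators get the same housing, so isolation alone cannot explain a difference between those arms. It might amplify their response to shock, but that would still be an effect of shocked conspecifics, and "can enhance" only claims that it happens under some conditions. The same reasoning covers the priming shock, which every observer receives.

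Could the apparatus be responsible, through scrambler noise, vibration or stray current? The empty compartment runs the full programme, so beating that control addresses the equipment, while beating the tone-only control addresses the presence of a stranger. All three arms also hear the tones, so the controls do not simply have more tone pre-exposure. Exposed observers might attach meaning to the tone, or habituate to it less, because it predicts a neighbour's distress. That would be a route by which exposure enhances acquisition, and your wording leaves the route open.

The point I would press hardest is the fifteen-minute interval, since observers could arrive already frightened and freeze more without learning any faster. But your stated outcome is faster acquisition, meaning a steeper rise over conditioning, and a constant carryover of freezing would not produce that. The piloted shock level leaves room to see the rise. Lingering arousal that speeds learning would fit your claim, which says nothing about persistence or long-term memory.

Finally, cagemates can influence one another, but you are randomizing twelve cages per arm, so there is real replication at the cage level, and blind scoring deals with scorer expectation.

None of these concerns calls for another arm or different housing. Go ahead as planned, keeping the cage as the unit of analysis. If the exposed observers acquire freezing faster than both controls, the sentence is justified as written.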